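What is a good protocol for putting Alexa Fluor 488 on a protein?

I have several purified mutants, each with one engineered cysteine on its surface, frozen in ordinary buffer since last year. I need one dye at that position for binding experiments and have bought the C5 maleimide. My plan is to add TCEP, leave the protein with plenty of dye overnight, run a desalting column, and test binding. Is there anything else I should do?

Best answer: Above all, confirm that the cysteine is free before adding dye. It can form a disulfide dimer that resists TCEP, and overnight the maleimide will react with lysines and the amino terminus. That product can be bright, bind its partner and even be displaced by unlabeled protein.

1. For each mutant, run untreated and reduced samples on nonreducing SDS-PAGE. Dimer appears at twice the monomer mass. Begin with 10 mM DTT for 30 minutes at room temperature, and change the concentration or time if dimer persists. Use TCEP only if it clears that band.

2. Reduce your batch with the treatment that gave essentially pure monomer. Go more gently if it has essential native disulfides.

3. Desalt thoroughly, since leftover DTT uses up maleimide. Continue immediately, before the thiols reoxidize.

4. React with a fivefold molar excess of dye for two hours at room temperature near pH 7.4, then remove unbound dye. A parallel cysteine-free control should remain almost unlabeled. If uptake is low, revisit reduction and desalting instead of increasing dye or time.

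5. Calculate the molar dye concentration as A493 / (72,000 M⁻¹ cm⁻¹ × path length in cm), subtracting any heme absorbance first. Expect about one dye per protein. A fluorescent dimer that splits with DTT signals dye somewhere other than the cysteine.

6. Digest with trypsin and run tandem mass spectrometry, because intact mass counts dyes without locating them. Search for +698.099 Da and the hydrolyzed adduct at +716.110 Da on cysteine, lysine and the amino terminus. Accept the probe when only cysteine is modified.

The evidence for TCEP resistance is narrow, coming from full-length cytochrome b5, and the cause is unknown. It is also unclear how much reduction, dye excess and reaction time each contribute to clean labeling. Your own gel and peptide map will settle whether your conditions work.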